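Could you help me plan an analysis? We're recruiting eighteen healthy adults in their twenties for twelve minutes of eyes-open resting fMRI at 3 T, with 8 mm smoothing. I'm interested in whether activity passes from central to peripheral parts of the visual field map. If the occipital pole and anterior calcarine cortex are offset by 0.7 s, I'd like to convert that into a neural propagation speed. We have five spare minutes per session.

The natural move is to regress out the global signal and divide distance by delay. But regional vascular response timing can create much of healthy visual cortex's resting lag pattern, and regression won't reliably remove it.

Labs disagree in their findings, so spend your five minutes checking. Show a wide-field 6 Hz reversing checkerboard for ten cycles, 6 s on and 24 s off. Center the task and resting lag maps within activated cortex and compare pattern and size. Expect resemblance. If simultaneous stimulation reproduces your offset too, report it as plausibly vascular and omit the speed.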